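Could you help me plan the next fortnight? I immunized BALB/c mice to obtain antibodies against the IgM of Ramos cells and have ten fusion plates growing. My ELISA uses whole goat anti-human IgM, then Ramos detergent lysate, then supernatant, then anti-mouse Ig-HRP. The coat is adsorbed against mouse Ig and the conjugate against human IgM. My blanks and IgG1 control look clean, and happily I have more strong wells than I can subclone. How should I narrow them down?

Please don't rank them by absorbance yet, because some may be strong simply because they make IgM. Your coat can grab mouse IgM despite its adsorption, probably because the adsorbent was largely IgG and removed few antibodies to shared μ epitopes. Your conjugate then correctly detects a mouse antibody that may recognize nothing in the well. None of your controls contains mouse IgM, so they would look clean either way.

**Today,** secure the cultures by feeding or freezing them. Using your present reagents, assay nonspecific mouse IgM and IgG at about the levels in your supernatants. Give each a complete well, one lacking lysate, and one lacking coat. If the IgM signal survives omission of lysate but vanishes without coat, you have cross-capture. Reports of this are scant and lots vary, so trust your own plate.

**Next,** make the change that counts most by adding a protein G-HRP screen. Protein G detects neither human nor mouse IgM. Order F(ab')2 anti-human IgM for these plates, or it will bind your whole goat antibody everywhere. You could substitute an Fcγ-specific anti-mouse conjugate that passes the same checks. Either way, require baseline readings from the nonspecific IgM and a clear signal from a proven mouse IgG against human IgM. Continue your existing ELISA beside it, because protein G may overlook weaker IgGs.

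**Then** isotype the hits and rerun them with lysate left out. Subclone first those that register in both screens and lose their signal without lysate. Among wells found only by your existing ELISA, rescue any lysate-dependent IgG. The IgMs remain undecided, and if you want them, you will need plates coated directly with purified antigen.

**Before committing to a clone,** show that it binds purified Ramos IgM and stains Ramos cells but not an IgM-negative line. Needing lysate could also mean recognizing a protein that accompanies the IgM.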